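When two tests rely on one vulnerable step, they can agree whether or not they are right. A fluorescent gene reporter, for instance, may retain a fragment of the native protein. The antibody used to validate it can then bind the reporter itself, giving almost perfect overlap even in cells where the gene is normally silent.

**Exercise**

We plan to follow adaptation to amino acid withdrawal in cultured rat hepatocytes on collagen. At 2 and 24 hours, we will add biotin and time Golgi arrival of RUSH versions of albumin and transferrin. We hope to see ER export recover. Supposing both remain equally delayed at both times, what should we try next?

**Solution**

Both results pass through one event before the process of interest begins, so a disturbance there would appear in each. The stain and fluorescence both come from one fusion protein, and these two clocks both include biotin uptake and unhooking. Persistently slow release could conceal recovery. Unlike antibody binding to a fusion, however, this fault is only suspected, so we need assays that bypass it.

Several RUSH cargoes cannot establish a general export defect. In human epithelial cells, other assays can normalise by 24 hours while RUSH still lags, and hepatocytes need their own test. Repeat both times, with fed controls, using a self-aggregating FKBP cargo released by 50 µM SLF ligand. Add endogenously tagged ERGIC-53, measuring how quickly new peripheral spots brighten without a trigger. If export recovers, both should slow early and approach fed rates later.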